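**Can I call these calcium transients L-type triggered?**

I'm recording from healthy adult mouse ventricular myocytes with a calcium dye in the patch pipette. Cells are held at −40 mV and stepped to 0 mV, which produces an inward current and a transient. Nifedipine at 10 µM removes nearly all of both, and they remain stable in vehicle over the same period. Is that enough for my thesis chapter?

**Best answer:** A quick one-drug verdict can mistake T-type block for L-type dependence, or overlook resistant Cav1.3, when those channels are available. That is why spontaneous renal pelvis waves need several dihydropyridines across doses and a T-type blocker.

Your cells are adult ventricular myocytes, where Cav1.2 carries the calcium current, and holding at −40 mV would inactivate T-type channels anyway. So yes, the standard reading holds. Subtract the nifedipine trace from the control trace to obtain the L-type current, and report the accompanying loss of the transient against vehicle.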